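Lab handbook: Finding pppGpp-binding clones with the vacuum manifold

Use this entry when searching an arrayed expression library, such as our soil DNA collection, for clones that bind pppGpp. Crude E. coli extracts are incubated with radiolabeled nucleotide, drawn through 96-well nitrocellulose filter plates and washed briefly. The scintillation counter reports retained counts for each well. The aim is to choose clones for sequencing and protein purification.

1. Reserve two portions of every extract, one without competitor and one with 100 µM unlabeled GTP. Filters retain GTP-binding proteins that also carry pppGpp, and their counts can obscure a selective binder. Saving GTP for confirmed hits would leave that clone unexamined.
2. Try empty vector, a GTPase and a known selective binder first, because 100 µM is only a starting concentration. Adjust it until the first two lose signal while the binder remains clearly separated.
3. Filter the whole collection under both conditions before running replicates, since identical repeats contain the same background binding.
4. Divide retained counts by input counts, subtract the plate mean and divide by the plate standard deviation. Omit controls and treat conditions separately, because GTP can change both statistics.
5. Pick clones exceeding 2.5 in either condition. Demanding both would reject newly exposed binders and real targets that also accept GTP.
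6. Review raw counts and obtain purified-protein binding curves, because tighter scatter alone can raise scores. Evidence for added yield is slim, so record which pass found each confirmed binder.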